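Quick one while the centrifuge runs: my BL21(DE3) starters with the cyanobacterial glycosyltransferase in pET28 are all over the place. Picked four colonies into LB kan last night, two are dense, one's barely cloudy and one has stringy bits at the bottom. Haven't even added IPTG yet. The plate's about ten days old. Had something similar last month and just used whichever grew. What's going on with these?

Most likely, leaky expression of the glycosyltransferase is stressing the cells, made worse by a ten-day-old plate. BL21(DE3) makes some T7 polymerase without IPTG, so the dense cultures may be the ones that have stopped expressing. I wouldn't scale them up untested.

There are three causes worth separating:

- Toxicity is likeliest, given that it has happened twice. Transform your construct and empty pET28 side by side, and plate on kanamycin with and without 1% glucose. Small or uneven colonies that improve on glucose point to the insert.
- Plate age alone can cause long, uneven lags. If fresh colonies grow evenly without glucose, that was all it was.
- The stringy material is probably debris and DNA from lysed cells. Toxicity can do that, but suspect phage if cultures turn cloudy and then clear, or other people's crash too. Autoclave that tube. If it recurs, spot filtered supernatant on a lawn of plain BL21(DE3). Plaques mean a thorough cleanup, fresh media and a T1-resistant strain.

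For the next run, retransform from a sequenced miniprep and pick the next day into LB with 50 µg/ml kanamycin and 0.5 to 1% glucose, which reduces the leak. Grow starters overnight at 30 °C, or for just a few hours at 37 °C. Dilute 1:100, grow to an OD600 of about 0.6, and induce with 0.1 to 0.5 mM IPTG at 18 °C overnight.

If you need to press on today, induce a small subculture of each dense starter for three hours and compare whole cells before and after on a gel or anti-His blot. Only use one that shows your band, and bear this in mind if last month's yield was poor.

If fresh transformants still misbehave on glucose, move to BL21(DE3) pLysS or BL21-AI for tighter control, or C43(DE3) if the enzyme is membrane associated.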